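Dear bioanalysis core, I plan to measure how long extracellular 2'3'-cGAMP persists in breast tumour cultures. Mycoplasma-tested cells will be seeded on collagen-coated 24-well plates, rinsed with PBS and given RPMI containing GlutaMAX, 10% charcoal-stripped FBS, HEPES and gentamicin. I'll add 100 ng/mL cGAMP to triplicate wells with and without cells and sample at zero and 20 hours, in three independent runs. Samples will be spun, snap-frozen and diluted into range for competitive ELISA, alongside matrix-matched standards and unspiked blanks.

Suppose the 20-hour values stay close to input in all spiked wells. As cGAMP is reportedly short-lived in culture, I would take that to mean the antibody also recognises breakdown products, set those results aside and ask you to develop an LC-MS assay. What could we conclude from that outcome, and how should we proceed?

An unchanged signal at 20 hours means either that cGAMP survived or that something else replaced its signal. Matrix-matched standards and unspiked blanks should expose medium interference and baseline secretion. Evaporation could mask a modest loss, but hardly extensive degradation, and uptake by a monolayer should remove little from the much larger volume of medium.

What would breakdown produce? The main extracellular hydrolase, ENPP1, opens the ring and ultimately yields AMP and GMP, which can then become nucleosides. Antibodies used for cGAMP generally discriminate strongly against these. A linear intermediate might cross-react somewhat, but holding the reading near input would require it to accumulate and compete about as well as intact cGAMP. That seems unlikely.

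I then have to ask whether these wells contain much active enzyme. cGAMP is chemically stable, so its short life in culture depends on hydrolases supplied by serum or cells. Rinsing removes the old serum and accumulated soluble enzyme. The replacement serum is charcoal-stripped, and that processing may reduce enzyme activity or deplete the zinc ENPP1 needs, which RPMI does not replenish. Breast tumour cells also vary widely in their own ENPP1. Real persistence is therefore plausible both with and without cells, and nothing in the design demonstrates that degradation should have occurred. LC-MS might simply confirm the same result at considerable cost.

I would keep the results, provisionally read them as little net cGAMP loss in this particular medium, and run two checks before commissioning LC-MS. First, digest cGAMP to completion with recombinant ENPP1 in its recommended buffer, dilute it into your medium and run the ELISA, since loss of signal would largely exclude cross-reacting products. Second, repeat the incubation with untreated FBS alongside the stripped serum to see whether decay returns. I am fairly confident that blaming the antibody risks discarding a true result, though less sure that serum stripping is the explanation.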